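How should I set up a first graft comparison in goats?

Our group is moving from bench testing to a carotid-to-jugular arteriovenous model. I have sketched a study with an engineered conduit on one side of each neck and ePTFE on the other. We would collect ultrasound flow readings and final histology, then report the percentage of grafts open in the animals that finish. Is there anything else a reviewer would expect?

That percentage could overstate patency, because the goats that fail to finish may be those with the worst stenosis. Your layout could also be what kills them. Both materials provoke narrowing at the venous end, and with both jugulars affected, collateral veins may not drain the head adequately. Brain edema can follow in roughly a month.

I would do this instead.

1. Give each goat only one graft, which is the change that matters most. Leave the other jugular alone, or sham-operate if you need a surgical control.
2. Allocate material and side at random, balancing left and right. A handful of goats per material shows only feasibility, so enroll more for a patency comparison.
3. If you must graft both sides, settle neurological humane endpoints beforehand and watch a small initial cohort past week four. Enroll n/(1 − p) to finish with n, provisionally setting the loss fraction p at one third. Finishing with ten then takes fifteen.
4. Include both outflow veins in weekly graft scans. If both are narrowing, get prompt veterinary review and check more often, even when the goat is lively and flow is good. Respond to a swollen head, dullness, head pressing, ataxia, blindness or seizures as an emergency, whether or not the grafts are open.
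5. Cut sections through the venous anastomosis and draining vein before blaming a clot, since neointimal hyperplasia alone can close a graft. Examine the brain of any goat lost early.
6. Recalculate patency with all implants in the denominator.

Reports from different groups are mixed, and the true frequency is poorly known. Single grafts and weekly scans are reasoned safeguards that have not been validated, and neither stops the grafted vein from narrowing. Use your early imaging and necropsies to see whether the problem occurs in your hands, and revise p accordingly.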